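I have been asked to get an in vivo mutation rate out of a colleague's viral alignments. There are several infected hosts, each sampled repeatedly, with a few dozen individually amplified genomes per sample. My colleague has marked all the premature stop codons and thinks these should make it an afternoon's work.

The marks tell me how many genomes carry stops, but I need to know how many times stops arose. A defective genome can leave descendants, and counting them all would push the rate up.

I will look for editing first, meaning excess guanine-to-adenine changes at tryptophan codons in APOBEC3-favoured contexts. Such sites can be hit repeatedly even in small samples. If I see editing, I will analyse its targets apart and combine repeats there only where ancestry supports it.

Elsewhere, chance matches are negligible at this depth. I will call stops against each founder consensus and count each position and substitution once per host and lineage, across all dates. Cleaning up each sample alone would miss stops that persist.

That count is N. For T, I sum the possible stop-creating substitutions at those sites over all genomes, duplicates included. Assuming equally likely substitutions, the rate is 3N/T. I will supply an exact Poisson interval, the repeats and the uncombined figure, noting that even lone stops may be inherited.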